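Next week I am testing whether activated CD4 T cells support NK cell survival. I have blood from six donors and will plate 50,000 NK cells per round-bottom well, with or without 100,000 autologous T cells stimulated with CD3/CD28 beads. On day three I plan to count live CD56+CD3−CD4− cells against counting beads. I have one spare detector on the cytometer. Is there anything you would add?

Use that detector for a tracking dye, and stain all your NK cells, controls included, before plating. In shared wells they can take CD3 from T cells and turn CD4-dim. Your double exclusion could miss anywhere from a few percent to more than a third of them, only in the co-cultures, hiding a survival benefit.

Add T-only wells, and fit NKp46 and CD16 into the panel if you can. Harvest with EDTA and thorough pipetting. From tightly gated live singlets, take the dye-positive cells, including divided ones, and confirm their NK markers. Only then view CD3 versus CD4. Remove events as bright as the T cells in that well and keep everything dimmer. A fluorescence-minus-one cutoff would be too low.

Use this inclusive count in both conditions, and report 1 − (strict count/inclusive count) per donor to show what your original gate would miss.

Published support is slim, and CD4 transfer is only inferred. If your labelled cells show no shift relative to NK-only wells, ordinary CD3-negative gating will do.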